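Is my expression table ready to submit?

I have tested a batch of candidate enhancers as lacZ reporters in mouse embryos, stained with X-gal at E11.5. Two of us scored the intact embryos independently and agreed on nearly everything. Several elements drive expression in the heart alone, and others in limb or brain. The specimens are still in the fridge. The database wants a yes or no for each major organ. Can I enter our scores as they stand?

Hold back the liver negatives. Whole embryos can hide liver staining, probably because this blood-coloured organ sits just under the heart, so blue there is overlooked or credited to its neighbour. Two scorers can share that error, even on clean-looking specimens, and nobody knows how common it is.

Section embryos for every enhancer if you can. Otherwise, start with the heart positives and any elements accessible in fetal liver. Keep xylene out of processing, since it can dissolve the blue product. From 70% ethanol, use 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each.

Cut at 5 µm through heart and liver. View some sections without counterstain and others with haematoxylin and eosin. Look for blue inside liver cells, erythroblasts included, on at least two sections. Compare a nontransgenic embryo and check that the original staining survived.

Require three agreeing independent embryos for random integration, or two for targeted, and report positive/scorable counts with the method. Enter uncut liver negatives as "not detected in whole mount".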